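Peptide titration is meant to show how little antigen a T cell line can detect. Its usual summary, the dose giving half the maximal response, is set by the majority of responding cells. A small, exceptionally sensitive population hardly shifts that figure, and shows itself only at the lowest doses.

Mycologists summarize fungal pellets with a score that combines roundness and solidity of outline. As a stunted mutant partly recovers, its pellets grow rounder but also shaggier, probably because healthy filaments return in patches. One change raises the score and the other lowers it, so recovery goes unrecorded.

In both cases, a number built from unlike ingredients stays still while something inside it changes.

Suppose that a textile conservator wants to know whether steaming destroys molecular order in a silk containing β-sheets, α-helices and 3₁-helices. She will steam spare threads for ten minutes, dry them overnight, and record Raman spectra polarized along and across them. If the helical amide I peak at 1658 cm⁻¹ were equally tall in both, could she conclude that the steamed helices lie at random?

Her peak also has two ingredients. Define its polarization as P = (I∥ − I⊥)/(I∥ + I⊥). Calculation gives about +0.71 for axial α-helices and −0.73 for axial 3₁-helices. This goes beyond the swamping of a few T cells, since the contributions oppose each other as the pellet measurements do. Comparable intensities would give nearly zero, and she might condemn a treatment that left the helices aligned.

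Such cancellation probably occurs in silk, though the evidence is narrow, so amide I alone cannot answer her. She should jointly fit both spectra over 1150–1750 cm⁻¹, for steamed and untreated threads, and calculate P at 1266, 1241 and 1416 cm⁻¹. The 1241 band cannot stand alone, because β-sheets contribute to it. Clear polarization at 1266 and 1416 would indicate oriented helices, probably of both types. She may report "consistent with random" only if every helical band is near zero with small uncertainty.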